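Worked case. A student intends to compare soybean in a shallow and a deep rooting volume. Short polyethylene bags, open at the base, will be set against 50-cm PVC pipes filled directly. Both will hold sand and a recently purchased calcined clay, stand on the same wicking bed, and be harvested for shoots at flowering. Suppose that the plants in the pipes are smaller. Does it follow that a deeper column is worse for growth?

The two groups differ in the intended variable and also in what their containers are made of. When a supposedly inert material changes along with the treatment, any effect that it has is credited to the treatment.

Here, only the deep group meets bare PVC, in which wick-watered soybean in this mix has grown stunted and shallow-rooted. The mechanism is unknown. Depth might matter too, since the top of a tall column is drier, but this design cannot separate the two. It would tend to exaggerate any disadvantage of depth, or create one.

The student should cut short and long columns from the same pipe and line them all with polyethylene tubing, open at the bottom so that the mix rests on the mesh. Sleeves belong in these columns even when nobody will pull out the roots. The clay should be approved first, by raising soybean to maturity in lined pipes, because a mix that lifts water well may nevertheless leave plants necrotic or dead before they finish.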